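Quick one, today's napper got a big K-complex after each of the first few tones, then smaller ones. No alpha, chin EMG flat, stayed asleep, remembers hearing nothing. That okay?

Yes, that's fine. K-complexes are the sleeping brain's normal response to a sound, and they're commonly biggest for the first few tones, then shrink with repetition. With no alpha, no rise in chin EMG and no memory of the tones, there's nothing to suggest you woke them, so keep the participant and carry on at the same volume.

There's no need to turn it up when the responses get smaller, since that doesn't mean the tones have stopped being processed. In future naps, pause if you see an abrupt shift to alpha or other faster activity (spindles aside) lasting three seconds or more, or a movement or clear EMG burst, and resume once sleep is stable again. For today, just log the volume, sleep stage and number of tones as usual.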